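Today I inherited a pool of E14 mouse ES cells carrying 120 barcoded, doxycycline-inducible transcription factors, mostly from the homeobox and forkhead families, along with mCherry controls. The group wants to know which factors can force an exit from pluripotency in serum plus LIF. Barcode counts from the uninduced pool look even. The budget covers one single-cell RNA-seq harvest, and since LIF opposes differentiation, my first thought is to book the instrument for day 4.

Potent factors reshape the transcriptome within 12–24 hours even in LIF, and their cells then dwindle through slower division and death while the rest keep multiplying. Waiting would therefore strip out the very factors I want. A line that loses one doubling daily keeps about half its share on day 1, but only a sixteenth on day 4. Its barcode might still appear, with too few cells to test. I will book my one harvest for about 24 hours after induction and report cell counts beside scores, accepting that I may miss slower factors.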